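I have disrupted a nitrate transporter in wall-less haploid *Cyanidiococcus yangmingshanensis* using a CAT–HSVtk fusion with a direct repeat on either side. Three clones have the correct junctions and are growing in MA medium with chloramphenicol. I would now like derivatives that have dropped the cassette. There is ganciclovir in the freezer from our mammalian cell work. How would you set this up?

Leave that stock in the freezer and obtain 5-fluoro-2′-deoxyuridine, sold as 5-FdU or floxuridine. Neither 5-fluorouracil nor 5-fluoroorotic acid is the same compound. Ganciclovir serves well in *Galdieria*, but it inhibits your species so weakly that cells keeping the cassette would swamp the rare ones losing it. HSVtk turns 5-FdU into 5-FdUMP, which kills by blocking thymidylate synthase.

1. Move each clone into MA lacking chloramphenicol and containing 10 µg/mL 5-FdU, about 41 µM.
2. Include untreated cultures of each clone, plus treated and untreated wild type. The dose is established for only one background, so also try 5 and 20 µg/mL.
3. On day 7, choose a concentration at which most marked cells have died and wild type lives.
4. Continue incubating those flasks even though they look lost. Recombinants should appear around day 21.
5. Isolate clones and test them with flanking and cassette-specific primers. Check for renewed chloramphenicol sensitivity too, since a mutation in HSVtk can let a cell survive with the cassette in place.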